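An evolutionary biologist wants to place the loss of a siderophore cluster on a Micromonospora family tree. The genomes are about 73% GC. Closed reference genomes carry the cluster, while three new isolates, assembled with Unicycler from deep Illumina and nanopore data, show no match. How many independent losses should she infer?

Inferring loss requires true absence. Extreme GC can deplete short reads locally, whatever the average depth. Depletion leaves holes in Unicycler's starting graph. Long reads mainly resolve that graph, so holes can persist and mimic deletions.

It follows that she must bypass the graph: assemble long reads alone, polish with Illumina where needed, and align the nucleotide sequence against each hybrid. She should score a loss only where that assembly and raw long reads both lack the cluster. Because the effect varies between laboratories, each isolate needs its own check.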